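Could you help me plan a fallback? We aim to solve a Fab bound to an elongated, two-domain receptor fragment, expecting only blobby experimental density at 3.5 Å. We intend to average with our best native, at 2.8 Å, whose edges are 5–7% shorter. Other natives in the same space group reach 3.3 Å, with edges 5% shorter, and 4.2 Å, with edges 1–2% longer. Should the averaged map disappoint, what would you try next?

Before moving down the list by resolution, notice that your two best specimens are also the two most changed. Pooling observations helps when they differ only by an overall movement that you can undo. If the object has bent, bringing one end into register throws the other out, and further refinement of that movement cannot rescue it.

Your complex has several possible joints, including the Fab elbow, and tighter packing could flex any of them. The 3.3 Å crystal might well fail for the same reason, tempting you to abandon adequate starting phases. I can only suspect this: the evidence from multidomain proteins is thin, and hinge motion is a likely explanation there without being proven.

Go to the 4.2 Å native next, and preferably run it first. A cell difference of 1–2% can supply useful phase information. Density-modify the experimental map, make a mask around whatever secondary structure you can place, and average with consistent indexing, letting the operator refine from near identity. The test is whether broken density joins up and domains become recognisable. If they do, cut out the receptor domains and the Fab's variable and constant halves separately. Place those pieces of density in the 2.8 Å cell by molecular replacement, check that they adjoin sensibly, and calculate phases from them together.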